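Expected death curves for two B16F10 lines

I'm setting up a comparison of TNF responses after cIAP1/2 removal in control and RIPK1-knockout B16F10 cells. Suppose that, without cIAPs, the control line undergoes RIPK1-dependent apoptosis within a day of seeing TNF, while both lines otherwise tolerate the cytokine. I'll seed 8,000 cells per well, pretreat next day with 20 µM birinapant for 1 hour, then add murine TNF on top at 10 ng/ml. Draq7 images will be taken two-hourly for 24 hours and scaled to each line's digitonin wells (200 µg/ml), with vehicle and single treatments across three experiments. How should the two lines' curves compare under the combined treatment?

The first consideration is whether one hour of birinapant removes enough cIAP. Smac mimetics trigger cIAP1 degradation within minutes, usually at nanomolar concentrations, so 20 µM is a large excess. Because TNF is added on top, the drug also remains throughout imaging. Depletion would have to fail for many hours to conceal sensitisation, which is unlikely even though cIAP2 is removed less efficiently.

The reagents could also do more than intended. At this dose birinapant may antagonise XIAP, easing caspase activation, but that does not replace the RIPK1-dependent signal that starts death here. Its solvent, roughly 0.1 to 0.2% DMSO from usual stocks, is generally tolerated, as are Draq7 and two-hourly far-red imaging. To erase the difference, these would need to kill a substantial fraction of knockout cells, and direct toxicity on that scale would be evident in the vehicle and single treatments.

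Digitonin at 200 µg/ml should permeabilise essentially every cell while leaving nuclei stainable. Using each line's own wells largely accounts for differences in seeding and pigmentation. It also stops growth, so wells lysed at the start underestimate later cell numbers, while wells lysed at the end overestimate the number available to die early. This could shift the apparent plateau by up to roughly twofold, but would not make a dying population resemble a surviving one.

Under birinapant plus TNF, the control curve should therefore rise after a lag of several hours and reach substantial death by 24 hours. Draq7 entry will trail rounding and blebbing, because apoptotic membranes become permeable late. The RIPK1-knockout curve should remain much lower, at or near its vehicle and single-treatment baselines, since cIAP loss can no longer promote the RIPK1, FADD and caspase-8 complex. The design should show that separation as planned.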